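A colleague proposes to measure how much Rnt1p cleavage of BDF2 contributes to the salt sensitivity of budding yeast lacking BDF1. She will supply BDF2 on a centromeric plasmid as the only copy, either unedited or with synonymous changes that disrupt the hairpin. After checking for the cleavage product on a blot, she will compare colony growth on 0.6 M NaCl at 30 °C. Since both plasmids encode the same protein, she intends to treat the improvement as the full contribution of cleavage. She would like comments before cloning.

Most people would start with synonymous changes, because they appear to remove the RNA signal and leave everything else alone. In BDF2 they do more. The hairpin sits in an intron embedded in the coding sequence, and the synonymous edit creates a new 3′ splice site that the cell uses. No cleavage product is detectable, yet rescue in 0.6 M NaCl is weaker than with a four-codon deletion. Her blot could look perfect while her plates understate the role of cleavage.

I recommend the following revisions, of which the first matters most.

1. Make a third plasmid with four codons deleted in frame at the hairpin tip, keeping the backbone and promoter the same. This allele gives substantial rescue and should be the main test.

2. Put all three plasmids into the same host, and check for the cleavage product as planned.

3. Spot matched dilutions of all three strains together on medium with and without 0.6 M NaCl. Photograph them while differences in growth are still clear.

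4. If the synonymous construct stays in the paper, inspect its edit and flanks for 3′ splice site motifs just after a pyrimidine-rich tract. RT-PCR from upstream of the 5′ splice site to beyond the edit, followed by sequencing, is a workable way to see the new junction.

5. Do not substitute a construct that combines the synonymous edit with a disabled 5′ splice site. It rescues about as well as the deletion, but it blocks a second decay route and no longer isolates cleavage.

In the discussion, she can describe extra spliceosome-mediated decay as the likely reason for the gap, while allowing that the deletion might alter protein stability or activity. With the third plasmid added, she should go ahead and draw her conclusion about cleavage from the deletion.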